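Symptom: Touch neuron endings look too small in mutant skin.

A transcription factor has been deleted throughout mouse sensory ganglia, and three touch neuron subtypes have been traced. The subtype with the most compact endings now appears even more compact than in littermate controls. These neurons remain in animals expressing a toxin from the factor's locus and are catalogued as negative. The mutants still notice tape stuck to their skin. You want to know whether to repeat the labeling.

The usual response is to blame labeling, on the grounds that cells spared by ablation cannot need the gene. That treats a killing threshold as a detection limit. A weakly active locus may yield a survivable amount of toxin and enough factor to influence growth.

1. Measure expression in the spared subtype, which is the deciding step. Retrogradely label its neurons from the skin of control mice and perform fluorescent in situ hybridization on the ganglia. For every labeled cell, subtract background from mean intensity. Process knockout ganglia alongside to check specificity.
2. Arrange the three subtypes from highest to lowest expression, and see whether ending area, branching or soma size follows. If so, and the spared cells contain transcript, expect deletion to move all three toward the low end. The most compact subtype can then fall below its normal range while remaining recognizable.
3. Compare the same skin regions and spinal levels between genotypes. Check whether changes are greatest where control expression is strongest.
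4. Confirm subtype using independent markers and the structures the endings contact. Repeat the labeling if these disagree with your assignment.
5. Count the neurons. Selective loss of larger cells could lower the average without any cell shrinking.
6. Measure the quality of touch responses, including latency, threshold and consistency, with general activity as a control. Mice can notice tape and still sense it less well.

If sensitive assays detect no transcript, look for technical or indirect causes. Even with expression, some traits may stay normal.

This explanation draws on limited work with one retinal factor, and sublethal toxin expression is an inference. Use it for direction and obtain magnitude from pilot animals. Because your deletion affects all three subtypes, assigning the defect to gene loss within the spared neurons requires a deletion restricted to them.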